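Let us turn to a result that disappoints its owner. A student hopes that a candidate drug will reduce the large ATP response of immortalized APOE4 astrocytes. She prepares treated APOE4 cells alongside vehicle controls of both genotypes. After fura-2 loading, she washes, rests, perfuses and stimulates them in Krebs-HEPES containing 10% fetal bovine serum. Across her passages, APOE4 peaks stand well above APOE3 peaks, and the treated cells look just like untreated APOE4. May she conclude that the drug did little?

You should always ask what these cells were sitting in. Take away serum, or use serum stripped of lipoproteins, and within minutes the APOE3 response can grow until it matches APOE4. You would then have lost the very difference that the drug was meant to correct.

Now look at her recipe. Her Krebs-HEPES contains ten percent serum at every stage, including stimulation. Her cells have what they need, and her controls separate as expected. She can analyze this like any other drug experiment.

She subtracts background at each wavelength, divides the 340 signal by the 380 signal, and takes the peak ratio minus the resting ratio. She makes the usual check that the dye has room to respond. Then she averages within passages and calculates treated minus vehicle APOE4, with a confidence interval across passages.

If that interval excludes a reduction large enough to matter, her answer is yes: at this dose and exposure, in this medium, the drug did little. If the interval is wide, she needs more passages under the same protocol.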